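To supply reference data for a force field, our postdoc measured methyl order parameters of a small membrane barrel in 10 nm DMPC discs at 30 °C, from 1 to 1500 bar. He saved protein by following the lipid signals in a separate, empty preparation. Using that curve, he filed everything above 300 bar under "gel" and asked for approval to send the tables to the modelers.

Relabel the tables before sending them. A single small protein acts on these lipids like 10 °C of warming, adding around 600–650 bar to the gelation midpoint. Entries between 300 and roughly 900 bar therefore probably describe mostly fluid discs. That correction is not established for other proteins, so measure acyl-chain intensity every 100 bar in the loaded sample and divide the data at its sigmoidal inflection. Tell the modelers that "gel" refers to the outer lipids, since simulations indicate that the two innermost shells remain largely disordered.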